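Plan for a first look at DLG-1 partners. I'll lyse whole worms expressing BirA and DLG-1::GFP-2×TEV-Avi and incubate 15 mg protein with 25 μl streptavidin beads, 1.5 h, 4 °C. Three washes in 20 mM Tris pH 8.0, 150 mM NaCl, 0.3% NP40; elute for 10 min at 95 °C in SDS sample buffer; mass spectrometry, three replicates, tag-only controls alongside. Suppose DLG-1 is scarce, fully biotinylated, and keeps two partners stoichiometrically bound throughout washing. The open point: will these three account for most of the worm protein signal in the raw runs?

Think about what else in 15 mg of worm lysate will bind streptavidin. Worms have naturally biotinylated carboxylases, including PYC-1, PCCA-1, MCCC-1 and POD-2, and some bring associated subunits with them. These are abundant metabolic enzymes from throughout the animal, and they bind by the same interaction as your bait, so washing won't remove them. Heating in SDS will release them along with DLG-1.

For your three proteins to dominate, they would have to outweigh that whole pool. As a rough illustration, carboxylases at 0.1% of lysate protein would supply 15 μg, whereas a bait at ten parts per million would supply 0.15 μg, or about 0.5 μg with two similarly sized partners. Those figures are uncertain, but complete biotinylation and perfect partner retention are unlikely to close such a gap.

Three mild washes will also leave some ribosomal, cytoskeletal and yolk proteins, adding to the background. Your tag-only controls will help you recognise all this afterwards, but they won't remove it from the raw runs.

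So no, I would expect endogenous biotinylated proteins and their associated subunits to dominate the worm signal, with DLG-1 and its partners a minority, although they may still be clearly enriched over controls. Use the TEV sites you already have: cleave on the washed beads and analyse the supernatant, leaving the carboxylases and most streptavidin behind. The sites lie between GFP and Avi, so this releases DLG-1::GFP with its partners. Treat the controls identically, and expect some signal from the protease itself.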